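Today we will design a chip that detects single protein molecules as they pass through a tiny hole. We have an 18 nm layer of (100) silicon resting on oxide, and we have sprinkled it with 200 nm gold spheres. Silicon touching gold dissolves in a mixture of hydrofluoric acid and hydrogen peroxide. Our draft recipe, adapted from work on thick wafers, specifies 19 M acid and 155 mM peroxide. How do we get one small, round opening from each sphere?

Your first decision is the peroxide concentration, and it matters more than any other.

For thick wafers, you would calculate ρ = [HF]/([HF] + [H2O2]) and expect straight pores above 0.7. Our draft scores about 0.99. Yet on this film the spheres will skate sideways, leaving slits less than 10 nm wide and sometimes micrometers long. Why? The likely explanation is that oxide bars the way down, and there is enough oxidant to keep eating the silicon alongside. The cut limits its own width, but its length keeps growing.

So we take the peroxide down to about 20 mM and leave the acid at 19 M. Make a fresh mixture of 160 volumes of water, 320 of 49% HF and one of 30% peroxide. Cover any bare oxide on the back, and etch under a 10–20 µL drop for about a minute. A small splash on skin can kill you, so full HF precautions apply.

Next, divide particle diameter by film thickness. Below about 0.8, particles sink through and leave holes about 1.1 times their diameter. Between 0.8 and 1.1, the holes self-limit but may stay plugged. Above 1.1, in our corrected bath, the gold detaches and leaves 4–5 nm pores. Our spheres qualify easily, and you can count them beforehand in dark field.

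Now inspect a test chip. Begin with SEM views several micrometers across, and only then zoom in. If you see slits, halve the peroxide, hold the HF constant and try again. Under differential interference contrast, each round through-pore shows a circular undercut in the oxide, typically 200–300 nm across. Count those circles, and size the pores by TEM.

Remember that this peroxide guidance is only qualitative. Recalibrate if you weaken the acid or change the doping or catalyst, and do not carry it over to bulk silicon.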